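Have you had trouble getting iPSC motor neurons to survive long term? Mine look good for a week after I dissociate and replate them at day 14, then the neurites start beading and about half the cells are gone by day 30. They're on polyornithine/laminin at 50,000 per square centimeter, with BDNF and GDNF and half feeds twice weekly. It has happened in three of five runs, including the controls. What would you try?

This is a common problem, and my first bet would be failing attachment. Polyornithine/laminin often deteriorates after a couple of weeks, and neurites bead as the network lifts. Try 0.1% PEI in borate buffer, rinsed thoroughly, followed by laminin at 10 to 20 µg/mL, and add 1 µg/mL laminin to the medium weekly. I'd also plate at about 100,000 per square centimeter, since sparse cultures are less forgiving.

Next is inadequate support between feeds. Change half the medium three times a week, gently down the wall, with freshly added BDNF, GDNF and CNTF at 10 ng/mL each and 200 µM ascorbic acid. Use inner wells and fill the outer ones with water, because evaporation steadily raises osmolality. With two good runs out of five, it's also worth comparing your laminin and B27 lots, and checking that the B27 contains antioxidants.

The third possibility is leftover progenitors that overgrow and exhaust the medium, which would also vary between runs. Use 10 µM DAPT or 0.1 µM Compound E for the first week after replating, and avoid prolonged AraC, which can itself cause beading.

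Daily images of the same fields from about day 18 should separate these. Clumping and taut, lifting bundles before the beading indicate attachment. Beading in flat, attached neurites suggests medium stress, with evaporation likely if edge wells go first. Expanding flat cells and yellow medium indicate progenitors. Run a mycoplasma test too, as it's cheap to exclude.

For the next run, split one differentiation four ways into your current conditions, new coating, new feeding and both, all at the higher density, keeping a few wells at 50,000 for comparison. Use ROCK inhibitor for the first 24 hours only, and count ISL1-positive cells at days 21 and 30.

If they still die, plate onto astrocytes, which is the most dependable way to keep them for many weeks. Astrocyte-conditioned medium is a reasonable compromise if you need pure neurons for RNA or protein.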